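Potassium still pours from E. coli exposed to the antibacterial protein colicin N after deletion of an enzyme supplying its receptor's sugar. Possibly a little receptor remains, enough for a small dose. Deleting the enzyme that attaches the sugar stops the leak.

People asked to stop aiming during a reaching experiment probably keep some of their strategy, which is then scored as unconscious learning. The mechanisms differ, but in both cases something presumed abolished appears to go on contributing.

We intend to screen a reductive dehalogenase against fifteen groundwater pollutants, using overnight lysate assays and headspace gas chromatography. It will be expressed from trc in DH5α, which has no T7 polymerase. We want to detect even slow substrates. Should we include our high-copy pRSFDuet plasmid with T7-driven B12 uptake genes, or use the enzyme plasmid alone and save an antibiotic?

The saving looks free only if a disabled component contributes nothing, yet a remnant can suffice where little is needed.

- The missing polymerase matches the lost sugar supply and the request to stop aiming.
- Possible background transcription from many plasmids matches the leftover receptor and strategy.
- Extra loaded enzyme matches the unexpectedly large response.

Dropping the helper could therefore push slow substrates below detection.

Include it, because this remnant is useful. It can roughly double cobalt loading and activity in DH5α, although the mechanism remains unverified. Keep trc and DH5α too, since moving to BL21(DE3) for its polymerase can cost severalfold in activity. Supply 1 µM hydroxocobalamin, iron and cysteine, and induce anoxically with 1 mM IPTG overnight at 15 °C. Before screening, compare helper with empty vector on a known substrate.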